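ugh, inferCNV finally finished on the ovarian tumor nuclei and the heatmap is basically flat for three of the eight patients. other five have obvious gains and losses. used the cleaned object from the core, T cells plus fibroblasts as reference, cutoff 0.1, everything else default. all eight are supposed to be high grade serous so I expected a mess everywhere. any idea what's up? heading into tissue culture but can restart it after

My first suspect is that the core's cleanup removed the tumor nuclei, which are often RNA-rich and get caught by upper count or doublet filters. In necrotic tumors, a 5% mitochondrial cutoff may also remove them, since dying tissue can run high. Those pieces could also just be mostly stroma, or tumor could be mislabeled as fibroblasts, contaminating your reference.

Before restarting, check PAX8, MUC16 and EPCAM per patient in both the cleaned object and the original Cell Ranger matrix. If positive nuclei appear only in the original, restore them. For mitochondrial losses, try a ceiling near 50%, then check gene counts and H&E necrosis, since prep damage looks similar. If they're in your reference, relabel them and use immune cells only. If they're absent from both, check the H&E, since rerunning won't help.

If they're present and correctly labeled, low depth or rarity may be hiding them. Rerun those three individually with raw counts, epithelial cells grouped separately and analysis_mode="subclusters". Keep cutoff 0.1, and leave HMM off for speed.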